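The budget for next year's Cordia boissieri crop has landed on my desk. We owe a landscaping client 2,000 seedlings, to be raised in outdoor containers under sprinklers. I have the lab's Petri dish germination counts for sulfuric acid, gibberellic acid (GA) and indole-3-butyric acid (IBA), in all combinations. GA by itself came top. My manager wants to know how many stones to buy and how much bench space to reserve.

First I must measure emergence in our own irrigated containers, with the full combination included. The whole budget rests on that fraction, and dish rankings can reverse in soil. GA alone may do no better than untreated seed, leaving us with perhaps a quarter of the planned crop. Watering may remove the hormone before it crosses an unscarified stone, although that explanation is untested.

I will sow about 70 stones each as untreated, acid, GA, IBA, acid plus GA, and all three. The last group gets 95% sulfuric acid for 120 minutes, followed by neutralizing, washing and drying. Next comes 100 mg/L GA for 24 hours, then draining, drying and 3% IBA powder.

After at least two months, I will compare live seedlings per stone sown with a binomial model. The order is 2,000 divided by the best treatment's fraction, using its lower confidence limit for a margin. Bench space follows from that number.

If purchasing cannot wait, I will budget provisionally for all three steps and roughly two stones per seedling, plus a reserve, since the soil evidence is narrow.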